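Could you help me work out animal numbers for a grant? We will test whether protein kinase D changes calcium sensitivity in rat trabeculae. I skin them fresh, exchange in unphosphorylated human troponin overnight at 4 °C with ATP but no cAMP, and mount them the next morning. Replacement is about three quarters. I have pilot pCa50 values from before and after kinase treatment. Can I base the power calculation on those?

The usual move is to plug in the pilot's mean shift and standard deviation, but your shift may be artificially small. This exchange can leave troponin I at roughly 0.9 mol Pi/mol, probably because tissue kinases phosphorylate the incoming protein even under your conditions.

That explanation remains unproven, so check an exchanged sample by Phos-tag blot. Run standards for both species, since singly phosphorylated human troponin I overlaps unphosphorylated rat protein.

Unless phosphorylation is already low, repeat the pilot with lambda phosphatase between exchange and measurement. Wash your mounted muscle three times in rigor buffer, then three times in an EGTA-free version containing 1 mM MnCl₂. Add 3,000 units/mL enzyme for an hour at room temperature. Return it to relaxing solution for three ten-minute washes and take the baseline straight away. Aim below 0.1 mol Pi/mol.

Expect baseline pCa50 to rise by around a tenth of a unit, and remember that other proteins lose phosphate too. Calculate your numbers from the new paired kinase shifts, averaged within each animal.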